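Dear colleague,

Read an ordinary antibody assay for the blood protein ANGPTL3 in a hurry, and you will think that everything detected can inhibit endothelial lipase. Inhibition takes a three-chain assembly, though, and serum appears to hold mostly inactive single chains. The assay counts both, exaggerating the active supply.

A test that answers identically for two forms cannot say how much is the one you want. I thought of this on reading your plan.

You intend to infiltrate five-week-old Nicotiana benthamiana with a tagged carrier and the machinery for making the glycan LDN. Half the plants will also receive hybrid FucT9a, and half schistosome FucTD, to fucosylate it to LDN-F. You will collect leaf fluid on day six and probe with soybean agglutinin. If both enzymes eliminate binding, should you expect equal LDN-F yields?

Your lost signal corresponds to total ANGPTL3, and LDN-F, with its masked GalNAc, to the active assembly. The unwanted contributors are antennae with no GalNAc at all, which the lectin also ignores. Two blank lanes could thus make unequal enzymes look interchangeable.

No analogy tells you which is better, but their products are known. Expect FucT9a to give less LDN-F, with a substantial amount of fucosylated terminal GlcNAc. FucTD, like FucTE, gives mostly LDN-F without detectable side product. The evidence rests on one carrier, so check yours.

Start with an anti-LDN-F blot, including a sample without either enzyme. For proportions you will need more than an antibody, since minor motifs can stain clearly. Release the glycans with PNGase A, and compare mass spectra before and after β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase treatment. Report the surviving LDN-F separately from the product that is 203 Da lighter.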